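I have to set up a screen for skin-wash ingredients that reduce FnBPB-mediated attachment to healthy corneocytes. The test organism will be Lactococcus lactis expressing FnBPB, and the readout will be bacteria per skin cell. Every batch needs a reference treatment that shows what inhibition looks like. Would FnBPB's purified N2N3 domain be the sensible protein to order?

I need a reference that actually inhibits. With a ClfB-negative S. aureus strain on healthy corneocytes, FnBPB N2N3 doesn't detectably reduce FnBPB-mediated adherence and reportedly produces clumps. ClfB N2N3, which also binds loricrin, does reduce it. Lactococcus may differ, but a failed self-block wouldn't disprove binding.

I'll pretreat one donor's cells with FnBPB N2N3, ClfB N2N3 or nonbinding ClfA N2N3, each at 6 µM, and compare them with untreated cells. ClfA must leave counts unchanged. Unless FnBPB's domain then inhibits without clumps, I'll make ClfB's my reference once I see it lower counts.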